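Leave the reducing agent out of a leaf extract, and an antibody may light up a new band near 50 kilodaltons. It looks like the target protein bonded to a partner. Yet it may be background, probably on the abundant enzyme Rubisco, which runs there too. Why the background increases is unknown.

A similar disappointment awaits those hunting for DNA that cuts itself. Salt can fold intact strands so tightly that they travel through a gel with the shorter, cut ones. The chemistry differs, but both errors come from letting a location certify an identity.

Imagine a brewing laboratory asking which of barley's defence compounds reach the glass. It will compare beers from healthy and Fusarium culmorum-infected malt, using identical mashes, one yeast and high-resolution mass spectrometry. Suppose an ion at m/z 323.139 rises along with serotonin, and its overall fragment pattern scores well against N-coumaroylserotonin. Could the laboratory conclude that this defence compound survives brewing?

A mass is also a location, and unexpected occupants are easily taken for the one everybody was awaiting. The ion corresponds to the gel band, while the serotonin supplies a persuasive story, much as a band's disappearance with reductant does. Related molecules can also share many fragments. The laboratory would be crediting one compound with another's signal.

Only structural evidence can say which other, and for this beer there is some. Coumaroylserotonin has two halves, and its acyl half gives a fragment at m/z 147.044. The beer compound gives 131.050, one oxygen lighter, identifying a cinnamoyl group and placing that oxygen on the amine half.

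The laboratory should read that fragment directly, then add authentic coumaroylserotonin to the extract. A separate peak with a different acyl fragment excludes the familiar name. The report should say "putative oxygenated cinnamoyl-serotonin derivative", because the amine's exact structure remains unconfirmed.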